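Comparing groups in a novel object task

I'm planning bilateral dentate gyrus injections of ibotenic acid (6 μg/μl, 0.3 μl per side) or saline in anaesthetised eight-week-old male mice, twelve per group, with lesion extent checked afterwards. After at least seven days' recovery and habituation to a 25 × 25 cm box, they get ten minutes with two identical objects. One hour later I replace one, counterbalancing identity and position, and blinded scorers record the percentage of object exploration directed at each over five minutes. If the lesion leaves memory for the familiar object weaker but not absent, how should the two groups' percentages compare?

Let's write up what we measure: time at the novel object divided by time at both. Mice favour novelty to the extent that they recognise the old object. With no memory we expect about 50%, since counterbalancing cancels object and side preferences. With no lesion effect, we expect matching preferences in both groups.

Could altered movement mimic forgetting? Dentate damage can make mice hyperactive, but a general change in exploration affects both objects and largely cancels in our ratio. To mislead us, it would have to cut sampling substantially or leave only a few seconds of test exploration. After a week's recovery, with ten minutes in a small, familiar box, that is unlikely, and total exploration times will show it.

Could controls have too little preference for us to see a drop? At one hour, healthy mice normally discriminate well, so we should have room.

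We therefore expect both groups to favour the novel object, with the lesioned mice closer to chance. As rough illustrations, saline mice might split their time 65–70% novel and 30–35% familiar, and lesioned mice 55–60% novel and 40–45% familiar. We compare the groups directly and each against 50%: below controls but above chance is the pattern for weakened, surviving memory.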